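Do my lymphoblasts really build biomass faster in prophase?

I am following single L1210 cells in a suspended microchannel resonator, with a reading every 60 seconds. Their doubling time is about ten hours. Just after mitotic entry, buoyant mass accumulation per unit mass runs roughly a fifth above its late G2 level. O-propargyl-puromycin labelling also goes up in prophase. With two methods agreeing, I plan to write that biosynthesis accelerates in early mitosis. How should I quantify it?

Suspect mitotic swelling first for that excess. Your cells gain under 2% in 15 minutes, so a few tenths of a percent in solutes, possibly ions, could explain it. Translation can rise simultaneously without causing the extra mass.

Reweigh with vehicle or 10 µM EIPA, a sodium–proton exchange inhibitor, added one to four hours before mitosis and left in. Confirm by volume or density that swelling is suppressed, and check that G2 growth continues normally. If your entry marker relies on swelling, validate it independently.

Fit the 30 minutes before entry and the 15 after, stopping short of the slowdown towards metaphase. Divide each slope by its window's mean mass and calculate each cell's mitotic-to-G2 ratio. Mean vehicle minus mean EIPA estimates the swelling-associated contribution.

Also repeat your labelling, using ten-minute pulses with and without EIPA and normalising prophase to G2. If the excess disappears with translation unchanged, report it as swelling-associated. If translation falls too, the test is inconclusive. If the excess survives, biosynthesis is more plausible. Evidence is limited and stocks differ, so never subtract a standard percentage.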